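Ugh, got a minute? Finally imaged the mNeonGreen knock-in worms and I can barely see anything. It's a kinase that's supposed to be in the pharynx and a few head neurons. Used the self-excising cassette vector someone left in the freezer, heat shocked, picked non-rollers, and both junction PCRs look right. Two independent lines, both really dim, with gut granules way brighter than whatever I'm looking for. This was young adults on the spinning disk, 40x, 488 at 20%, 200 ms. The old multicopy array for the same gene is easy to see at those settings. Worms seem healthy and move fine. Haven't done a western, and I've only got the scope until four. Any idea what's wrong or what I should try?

Most likely nothing's wrong, and you're seeing endogenous levels. Arrays can carry hundreds of copies, and many kinase knock-ins are dimmer than gut granules. Two matching lines with good junctions fit that.

Before four, switch to a 60x or 100x high-NA objective and try 50 to 80% power, 500 ms to 1 s, and 2x2 binning. Use a 514 nm laser with a YFP filter if available, since it excites mNeonGreen well with less autofluorescence. Immobilise the worms with about 5 to 10 mM levamisole, focus in transmitted light to avoid bleaching, and frame the head with the gut out of view. Mount some larvae too, as they're thinner and may express more.

Most importantly, image N2 at identical settings and display scaling. Pharyngeal or neuronal signal in both lines but not N2 is your answer. Take a red channel image as well, since granules tend to show in both.

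If they look like N2, sequence the whole insert and check the freezer vector's map, because junction PCR can miss a frameshift. Confirm that the lines are homozygous and the tagged end is shared by the relevant isoforms. Then try a western against 3xFLAG, if your vector includes it. If the protein is there but too scarce to image, use anti-FLAG staining or tandem split-GFP tagging.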